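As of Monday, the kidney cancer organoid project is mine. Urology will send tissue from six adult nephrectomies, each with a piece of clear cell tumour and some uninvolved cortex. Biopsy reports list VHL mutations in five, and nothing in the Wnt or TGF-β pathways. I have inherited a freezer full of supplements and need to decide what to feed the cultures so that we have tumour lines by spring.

The usual move is to withdraw whatever the mutations should make unnecessary, but here that selects the wrong cells. VHL loss induces autocrine EGFR ligands, so I would drop EGF, and unmutated Wnt and TGF-β pathways would persuade me to keep R-spondin1 and A83-01. Yet these tumours generally need added EGF and grow without the other two, which help normal kidney. I would starve the cancer while feeding its competitor.

My first plating will therefore use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. Those doses are conventional, not optimised. R-spondin1, A83-01, noggin and FGF10 stay out. I'll add 10 µM Y-27632 for dissociation and the first seven days, seed about 20,000 cells per 40 µL dome of over 75% Matrigel, and expect to split 1:2 to 1:3 every two to three weeks.

The cortex matters because tumour cultures alone cannot tell me what is selective. I'll make a rich medium with the four omitted factors restored, plus versions each missing one factor, and seed equal numbers from several tumours and their cortex in all of them. At two weeks, I'll divide each organoid count by that sample's count in rich medium. A factor goes if the tumour ratio stays near one, especially if the cortex ratio drops. This should also reveal any EGF-independent tumour.

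I must look at shape too, since losing SB202190 can turn organoids cystic. Then I'll carry the combined omissions through several passages, in case one factor was covering for another.

Before anyone screens these lines, I'll compare histology, mutations and copy number with the parent tissue. How much protection the medium gives in mixed cultures is unknown, so I'll follow 3p loss and the VHL mutant allele fraction across passages. A decline would suggest normal cells are taking over.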